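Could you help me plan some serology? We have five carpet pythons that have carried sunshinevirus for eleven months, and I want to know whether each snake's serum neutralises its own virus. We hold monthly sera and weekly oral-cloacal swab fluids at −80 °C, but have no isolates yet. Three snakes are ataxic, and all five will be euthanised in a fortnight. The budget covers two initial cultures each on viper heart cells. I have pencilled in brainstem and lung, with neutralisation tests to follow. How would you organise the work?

Change the starting specimens first, because every test depends on having that snake's isolate. Months into infection, brain and lung often show pathology yet yield nothing in culture. Your present plan could leave you with no virus to test the sera against.

1. Rank each snake's swabs by qPCR, including the early ones, since loads fluctuate and tend to be lower after about seven months. Swab several more times before euthanasia and include those too.
2. Assign the first culture to the highest-load swab. There is no established cutoff, so take the best available.
3. Vortex and clarify the fluid, filter it at 0.45 µm, and use medium with antibacterial and antifungal agents.
4. At necropsy, pool liver and kidney, then homogenise and clarify them for the second culture. Fix brain and lung for histology, and freeze spare tissue and swab fluid.
5. Passage about weekly, look for syncytia and confirm by qPCR of the supernatant. Process samples from uninfected snakes in parallel.
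6. If neither culture grows, try another high-load swab. Evidence for this specimen order is thin, so leave time for a repeat.
7. Record the source and collection date of each isolate, freeze aliquots at low passage, and determine its titre.
8. Incubate twofold dilutions of heat-inactivated serum with a fixed dose of the matching isolate, then add the mixtures to cells. Include virus-only, cell-only, serum-only and negative-serum controls. Report the reciprocal of the dilution that protects half the wells.

Use sera from before, near and after the date of the specimen that yielded the isolate. Virus from a third-month swab represents what the snake was shedding then, and may differ from what it carried at death. Your results will describe neutralisation of shed or visceral virus, and will not establish what was present in the brain lesions.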